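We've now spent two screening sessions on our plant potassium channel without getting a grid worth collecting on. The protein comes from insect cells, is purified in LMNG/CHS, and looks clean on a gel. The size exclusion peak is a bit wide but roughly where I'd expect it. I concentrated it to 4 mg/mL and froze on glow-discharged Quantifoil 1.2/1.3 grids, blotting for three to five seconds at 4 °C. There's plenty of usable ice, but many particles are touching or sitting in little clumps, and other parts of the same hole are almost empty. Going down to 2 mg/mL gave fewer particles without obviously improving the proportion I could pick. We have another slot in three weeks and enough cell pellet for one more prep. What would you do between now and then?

I'd fix the sample first, since a wide peak and clumps that survive dilution suggest aggregation before freezing.

- This week, check leftover protein by negative stain before and after concentrating. If it clumps, compare 150 and 300 mM KCl, GDN exchange and any known ligand by analytical size exclusion. If none helps, pilot 200 mM arginine from extraction through affinity elution, which may limit sticking between channels. Check resin binding, and look for single, intact channels on blue native PAGE.
- In week two, purify half the pellet in the best condition, keeping only central fractions. If clumping persists, use the remainder for nanodiscs.
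- Freeze straight after the column, concentrating gently to 2 to 4 mg/mL and spinning at 20,000 g for ten minutes.

If the concentrated sample looks dispersed in stain, suspect the air-water interface. Try 0.5 to 1 mM fluorinated octyl maltoside just before freezing, or graphene oxide grids at about 0.2 mg/mL. Bring both to the session.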